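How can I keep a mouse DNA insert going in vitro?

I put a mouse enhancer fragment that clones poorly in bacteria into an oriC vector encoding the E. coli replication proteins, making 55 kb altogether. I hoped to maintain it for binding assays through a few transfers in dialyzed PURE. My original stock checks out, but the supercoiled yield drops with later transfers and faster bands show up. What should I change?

Most people would add more exonuclease and, when that failed, switch to emulsions. Exonucleases cannot clear closed circles, however, and emulsions may be unnecessary. Your faster bands are probably shortened oriC circles created during incubation as broken DNA gets ligated. Make that rarer and a brief bulk series can hold up.

Discard the affected passages and restart from your good stock at 50 pM. This time, have 8% (w/v) dextran 200,000 in the PURE mixture and the feeding buffer at all times. Treat it as prevention, since there is no evidence that it rescues a contaminated population.

After each nine-hour incubation with shaking at 37°C, finish the intermediates in an aliquot and measure the 55 kb supercoiled band against a dilution series. Divide by the input, and dilute the remaining reaction that many times into new mix.

I can't promise it for an awkward insert, especially one that might recombine between repeats. Check by running lineages with and without dextran for a minimum of three transfers. Sequence before your binding assays, because a clean gel can conceal mutations.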